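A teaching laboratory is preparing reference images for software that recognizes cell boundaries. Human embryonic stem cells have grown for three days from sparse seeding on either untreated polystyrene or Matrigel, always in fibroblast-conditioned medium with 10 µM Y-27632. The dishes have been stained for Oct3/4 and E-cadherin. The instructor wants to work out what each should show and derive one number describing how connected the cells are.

ROCK sustains myosin II, which maintains junctions visible as E-cadherin lines. Inhibition weakens them, but arrangement also depends on surface and medium. Here, untreated plastic should carry attached, mostly separate, self-renewing cells, despite its nonadhesive reputation. In mTeSR they would not attach, while the Matrigel dishes should retain colonies.

Junctions can vanish without total E-cadherin falling, so count borders. Among N Oct3/4-positive cells, let J have linear E-cadherin at shared borders. Scattering lowers J/N. Support comes from one laboratory, so verify the difference between your surfaces before labeling images.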